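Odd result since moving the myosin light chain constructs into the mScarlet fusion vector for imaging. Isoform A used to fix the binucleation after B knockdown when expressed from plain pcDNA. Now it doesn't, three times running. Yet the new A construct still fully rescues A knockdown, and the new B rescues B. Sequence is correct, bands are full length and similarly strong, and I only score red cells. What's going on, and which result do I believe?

My best bet is that mScarlet partly impairs A, leaving it able to do its own job but unable to cover for B. Provisionally believe the untagged result. Rescuing A knockdown only validates the fusion for that task, and substituting for B may be more demanding, for example if A already binds B's heavy chain less well.

There are three explanations worth considering, in this order:

- The tag interferes with binding or regulation. Move it to the other terminus, add a flexible linker of about 15 residues, or remove it.
- The new vector expresses less than pcDNA did, and cross-rescue needs excess A. Similar bands among the fusions don't exclude this, so blot old and new A together with a light chain antibody, allowing for transfection efficiency. Matching the promoter and Kozak context should help.
- The original rescue was flattered by weaker B knockdown or different scoring. Repeating it alongside the fusion, with knockdown checked, will settle that.

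The quickest test uses plasmids you probably already have. In one B knockdown, compare pcDNA A plus a little free mScarlet plasmid (about 5:1), the A fusion, the B fusion and mScarlet alone. Score at least 200 red cells per condition blind, in three experiments, and split them into dim, medium and bright groups. Meanwhile, make untagged A in the new backbone, which separates tag from vector cleanly.

If untagged A rescues and the fusion fails at comparable protein levels, it's the tag. If only the brightest fusion cells are rescued, dose matters, and you should compare with endogenous levels before calling the isoforms interchangeable. If pcDNA A now fails too, revisit the original result.

Should no fusion work, use untagged A with IRES-mScarlet for the rescue and a small epitope for fixed imaging, checking that it also cross-rescues. Until then, don't use the current fusion's localization to argue where A can or can't go in B-depleted cells.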